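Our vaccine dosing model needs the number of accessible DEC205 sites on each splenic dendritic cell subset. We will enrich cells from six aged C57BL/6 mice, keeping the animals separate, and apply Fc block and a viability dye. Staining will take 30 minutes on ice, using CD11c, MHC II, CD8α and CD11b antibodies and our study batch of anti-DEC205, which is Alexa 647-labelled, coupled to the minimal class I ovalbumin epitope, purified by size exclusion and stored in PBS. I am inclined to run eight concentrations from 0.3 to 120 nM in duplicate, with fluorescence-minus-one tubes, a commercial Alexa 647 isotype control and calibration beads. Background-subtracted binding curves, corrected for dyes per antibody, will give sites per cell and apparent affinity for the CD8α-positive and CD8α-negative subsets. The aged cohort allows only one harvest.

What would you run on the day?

The weak point is what gets subtracted as background. The study antibody carries both dye and a fairly hydrophobic peptide, so it may stick to cells in ways that a commercial isotype does not. Any such binding would be counted as DEC205. Over a finite concentration range, a modest nonspecific slope added to a saturating curve can fit convincingly as more sites with weaker affinity. I can't tell how sticky this batch is, but the risk is greatest for the CD8α-negative subset, where true expression is low and background could be much of the signal. Neither the isotype nor the fluorescence-minus-one tubes would expose it.

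Other sources of false signal look less troubling. These mice express H-2Kb, which binds the ovalbumin epitope, but a tethered peptide should fit poorly into that closed groove, and any freed peptide should be unlabelled. Ice largely prevents accumulation by internalisation. Fc block and the viability dye address Fc receptors and dead cells, while the fluorescence-minus-one tubes capture the autofluorescence of aged tissue. Size exclusion should have removed free dye and the aggregates present at purification. Thirty minutes may not bring the lowest concentrations to equilibrium, but that mainly affects an affinity already described as apparent.

I would run the planned titration with a matched competition series. Preincubate cells on ice for 20 to 30 minutes with unlabelled, peptide-free anti-DEC205 of the same clone, at about a hundredfold excess over each conjugate concentration, and leave it in during staining. If cells are limiting, turn the second tube of each duplicate into the blocked tube, since the six mice already supply replication. Fit total minus blocked signal for each subset in each animal, then apply the bead and dye corrections. Only the binding that the competitor removes should enter the dosing model as accessible sites.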